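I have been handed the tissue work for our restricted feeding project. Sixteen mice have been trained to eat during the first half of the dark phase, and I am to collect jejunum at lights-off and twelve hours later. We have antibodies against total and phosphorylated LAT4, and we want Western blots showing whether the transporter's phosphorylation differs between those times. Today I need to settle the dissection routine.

My instinct is to scrape and freeze quickly, but that can leave LAT4 too degraded to blot, probably because torn cells meet digestive proteases. I need clean, intact villi before lysis. Working at 0–4°C with protease and phosphatase inhibitors, I will wash opened pieces three times in calcium- and magnesium-free PBS, rotate them for 30 minutes with 2 mM EDTA, then shake the villi into fresh PBS and pellet them. Daily phosphorylation changes remain detectable despite the wait. The benefit is unquantified, so I will first check for full-length LAT4 using a spare mouse.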